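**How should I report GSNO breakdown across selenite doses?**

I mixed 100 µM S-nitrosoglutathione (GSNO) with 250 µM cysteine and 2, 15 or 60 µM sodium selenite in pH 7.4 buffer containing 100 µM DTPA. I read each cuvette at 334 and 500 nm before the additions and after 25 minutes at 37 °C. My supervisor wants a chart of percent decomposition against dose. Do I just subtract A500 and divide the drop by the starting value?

**Best answer**

You need to rerun these as time courses, because your 25-minute readings can make a finished reaction look half finished.

With excess cysteine and about 10 µM selenite, GSNO is gone in roughly five minutes, and more selenite acts faster. Secondary products then raise the absorbance to a steady plateau. Colloidal selenium is a possible but unconfirmed cause. Subtracting A500 leaves part of this signal behind. Your GSNO starts at only about 0.09 in a 1 cm cuvette, so a leftover 0.04 would turn complete decomposition into an apparent 55%.

1. Scan GSNO alone, add selenite and then cysteine, and record 250–600 nm every 30 seconds for about 30 minutes.
2. Plot A = A334 − A500 and find the minimum. Also plot uncorrected A480, where a rise reveals the products.
3. Calculate the fraction decomposed as (A_start − A_min)/A_start, and report when the minimum occurred. If the trace rebounds, call this a lower bound, since the phases may overlap. Check the spectra to see whether the 334 nm band has vanished.
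4. Fit only the descent to A(t) = c + a·exp(−bt). Chart b or the half-time, ln(2)/b, against dose, because extent saturates.
5. Add more doses between 0.5 and 3 µM, which can decompose most or all of the GSNO with less interference.

Run cysteine plus selenite without GSNO to see the product absorbance, but do not assume you can subtract it, because GSNO may change how the products form. Also run GSNO plus cysteine without selenite, which should lose little with DTPA present.

Confirm release with the Griess assay, bearing in mind that nitrite recovery may reach only about 70% even when no GSNO remains. If you want to claim catalysis, add fresh GSNO with 1 mM cysteine so that thiol depletion does not slow the second round.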